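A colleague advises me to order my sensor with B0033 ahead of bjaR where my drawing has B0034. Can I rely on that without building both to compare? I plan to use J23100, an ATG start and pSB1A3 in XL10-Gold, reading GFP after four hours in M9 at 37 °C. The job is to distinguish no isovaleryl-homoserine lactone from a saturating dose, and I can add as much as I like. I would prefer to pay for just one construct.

Yes, you can rely on it. Your host, promoter, plasmid and assay conditions are exactly those in which the effect is established. With B0034, the cells contain enough BjaR to drive the reporter in the absence of inducer, and adding inducer lifts the signal only three- to fourfold. B0033 slows production of the activator. The uninduced signal drops to around a tenth, the induced signal climbs around fourfold, and induction ends up on the order of a hundredfold. The reason for the higher ceiling remains an open question, but the improvement itself does not depend on answering it.

What you give up is sensitivity, since the midpoint of the dose response moves to about four times the concentration. With unlimited inducer that costs you nothing important, and you can skip S107R, the substitution that restores sensitivity for trace work. A comparison would be warranted with another host, another activator or a weakly expressed construct, none of which applies to you.

Order only the B0033 construct, retain the ATG and the reporter's translation signals, and run your assay as planned.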